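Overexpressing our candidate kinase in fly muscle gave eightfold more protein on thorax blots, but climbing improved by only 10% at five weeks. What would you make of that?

My best bet is that kinase abundance isn't what limits climbing. Eight times the protein may give little extra activity if an upstream activator, partner or substrate is in short supply. Blot for a known substrate phosphorylation or the activation loop. If that barely rises, try a constitutively active version, with a kinase-dead control.

If activity does rise, I'd consider these in order:

- The assay may have little headroom. If controls still climb well at five weeks, measure speed or test at six to seven weeks. Climbing also depends on neurons, which muscle expression may not protect.
- The blot may reflect the wrong muscles. Thorax protein comes largely from flight muscle, whereas climbing uses the legs. Stain legs for the kinase, checking that expression is even across fibres, which neither a blot nor a GFP reporter can establish, and add a flight test.
- Eightfold may overshoot the best dose. Try a weaker driver or titrate with GeneSwitch.

A 10% gain could be real and worthwhile, but genetic background alone can produce it. I'd repeat with backcrossed flies, driver-only and UAS-only controls, and about ten vials of 10 to 15 flies per genotype, scored blind with sexes separate and the vial as the replicate. Testing at one, three, five and seven weeks will distinguish slower decline from a better starting point. If the gain stays small, knockdown is the better test of whether the kinase matters.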